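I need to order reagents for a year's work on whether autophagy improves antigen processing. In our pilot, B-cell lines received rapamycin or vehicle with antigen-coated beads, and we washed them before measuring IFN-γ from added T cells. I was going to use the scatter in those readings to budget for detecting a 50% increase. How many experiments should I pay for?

Your readings arise from uptake, processing and general T-cell stimulation combined. Rapamycin can depress stimulation despite washing and normal-looking viability, uptake and MHC-I, so budget for a decrease. Evidence is limited, so first repeat the pilot, adding minimal peptide at a matched, subsaturating response.

For each run, calculate D = ln(drug/vehicle for beads) − ln(drug/vehicle for peptide). Fund about 8(s/d)² + 2 experiments for 80% power at two-sided α = 0.05, where s is D's standard deviation and d is the log effect sought. Include labelled beads, because only differences unexplained by uptake support processing.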